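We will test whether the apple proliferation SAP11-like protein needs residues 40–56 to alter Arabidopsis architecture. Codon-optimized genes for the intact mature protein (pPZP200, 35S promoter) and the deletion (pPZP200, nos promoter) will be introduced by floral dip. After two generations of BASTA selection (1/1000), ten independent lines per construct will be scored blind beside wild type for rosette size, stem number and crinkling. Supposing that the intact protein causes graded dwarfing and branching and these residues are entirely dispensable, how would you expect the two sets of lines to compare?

Following each gene from T-DNA to plant shape, the first place the two could part company is insertion. Floral dip gives each line its own site and copy number, so expression will scatter, with occasional silencing. Ten lines per construct should reasonably cover that scatter, since it affects both sets. BASTA selection confirms that the marker works, but does not equalize expression of the effector.

Transcription introduces a difference that will not average out. The intact gene has the 35S promoter and the deletion has nos, which is typically much weaker, by roughly tenfold or more depending on tissue. Codon optimization of both genes won't close that gap. Because the phenotype is graded, less protein should mean less dwarfing and branching. The mismatch would be harmless only if nos already supplied enough to saturate the response, which is unlikely when severity still varies among 35S lines.

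Further downstream, the deletion could alter protein stability or localization, but your supposition that the residues are entirely dispensable excludes that. The most severely affected 35S plants may also set little seed and be lost over two generations. That would narrow the difference, but probably not erase a promoter gap this large.

I would therefore expect the intact lines to show smaller rosettes, more stems and more crinkling, while the deletion lines look milder, with many close to wild type. The strongest nos lines may overlap the weakest 35S lines. This would look like evidence that residues 40–56 are needed, even though the proteins are equally active. Reclone the deletion behind the same 35S promoter, with the same leader and terminator, before dipping. Then compare lines with similar transcript levels, or preferably similar protein levels using an identical small tag. Under your supposition, those two sets should show the same range of phenotypes.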